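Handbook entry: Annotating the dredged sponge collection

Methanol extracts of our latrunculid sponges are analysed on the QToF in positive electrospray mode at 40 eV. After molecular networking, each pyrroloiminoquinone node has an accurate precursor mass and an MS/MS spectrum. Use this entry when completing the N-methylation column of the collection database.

1. Do not count •CH₃ or CH₄ loss as proof, because methyl-free pyrroloiminoquinones can shed both, apparently by rearranging their core.
2. Determine the node's formula and class, so that you choose the right unmethylated parent.
3. Check that precursor and core fragments both gain CH₂ (14.0157 Da), since core methylation shifts both. In tsitsikammamines, approximately m/z 145.03 becomes 159.05.
4. Record "putative N-methyl" only with that agreement or an N-methyl reference match. It stays putative because O-methyl, S-methyl and side-chain carbons can mimic the shift. Leave nodes supported only by methyl loss unassigned.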